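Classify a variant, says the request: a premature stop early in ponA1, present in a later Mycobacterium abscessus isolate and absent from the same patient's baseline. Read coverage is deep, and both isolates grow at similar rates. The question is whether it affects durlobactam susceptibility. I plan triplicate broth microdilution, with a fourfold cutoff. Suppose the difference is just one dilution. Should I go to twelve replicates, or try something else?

More replicates would help if noise were my problem. But they all repeat one growth environment, and the size of a variant's effect can depend on that environment. Where the effect is small, measuring it precisely tells me nothing about how large it is elsewhere.

An early stop probably abolishes PonA1, and in laboratory strains that loss takes the durlobactam agar MIC from about 8 to above 128 mg/L. In broth it moves twofold at most. There is no established explanation, and the evidence comes from one strain background. Still, one dilution is just what I might see from a highly resistant isolate. Twelve replicates wouldn't carry it past my cutoff, and I would label the variant neutral.

I'd spend the effort on agar instead. I need 48-well plates of 7H10, with drug-free wells and twofold dilutions from 1 to at least 128 mg/L. Baseline, later isolate and type strain get 15 µL spots at an OD600 of 0.05, then five days at 37 °C. I'm looking for a later-to-baseline ratio of four or more, confirmed with fresh cultures. My interim note will say that resistance is suspected, that broth testing can't rule it out, and that PonA1 loss causes high-level resistance on agar in laboratory strains.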